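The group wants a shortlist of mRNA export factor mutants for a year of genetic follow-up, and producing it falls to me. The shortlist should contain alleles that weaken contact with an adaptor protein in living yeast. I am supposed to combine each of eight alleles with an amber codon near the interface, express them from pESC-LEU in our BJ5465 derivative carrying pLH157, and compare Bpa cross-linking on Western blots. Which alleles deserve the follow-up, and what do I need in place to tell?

My shortlist will rest on bands getting weaker, so I need a strong reference band. Stock pESC-LEU works against that, because the leucine tRNA gene in its LEU2 region greatly reduces Bpa incorporation. That knowledge comes from practical experience, with no documented comparison behind it, but it is enough to settle my cloning order. Sharing one backbone across all alleles would not rescue me: if the reference is barely visible, a mild defect and a complete loss look alike.

I will first cut the empty vector with HpaI and SfoI, discard the intervening segment and religate the blunt ends, which inactivates the tRNA gene. Then I will convert Flag to 3×Flag, replace GAL1–10 with the gene and its native promoter, and sequence each amber construct.

Cultures will get 0.5 mM Bpa, and I will blot halves with and without 365 nm irradiation. Dividing the cross-linked signal by full-length protein will keep low abundance from passing as weak binding.

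I will make the reference and all eight alleles on the deleted backbone, and shortlist those whose normalized cross-linking falls reproducibly.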